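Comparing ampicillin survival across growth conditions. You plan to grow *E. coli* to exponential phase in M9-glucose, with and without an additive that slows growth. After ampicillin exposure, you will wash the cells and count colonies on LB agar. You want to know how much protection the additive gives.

**Problem:** Plating can exaggerate protection. For at least one uropathogenic strain in M9-glucose, LB agar yields about 50-fold fewer ampicillin survivors than liquid recovery or imaging. With 80 g/L α-methylglucoside, plates match imaging, so fewfold protection looks like several hundredfold.

**Fix:** Count by most probable number (MPN). Serially dilute washed cells, 50 µL into 450 µL of drug-free treatment medium, in triplicate. Incubate for several hours plus about 28 doublings, then convert the pattern of turbid wells with an MPN table. Use MPN throughout unless plates agree within about fivefold in every condition.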